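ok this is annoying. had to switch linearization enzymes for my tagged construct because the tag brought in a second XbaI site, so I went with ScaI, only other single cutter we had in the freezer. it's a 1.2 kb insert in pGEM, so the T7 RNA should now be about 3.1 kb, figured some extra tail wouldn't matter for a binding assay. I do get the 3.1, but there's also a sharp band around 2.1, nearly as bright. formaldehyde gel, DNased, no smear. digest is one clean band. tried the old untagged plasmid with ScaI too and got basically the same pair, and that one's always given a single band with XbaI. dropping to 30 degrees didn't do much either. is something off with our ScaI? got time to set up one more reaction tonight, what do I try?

Your ScaI is probably fine. My bet is that T7 is terminating in the pUC-type replication origin, which can act as an unannotated, leaky terminator. A 2.1 kb RNA ends about 0.9 kb past your insert, which should fall inside the origin on your map. Both plasmids share that stretch, and you never transcribed it with XbaI. Star activity sufficient to give such a bright RNA should have shown up in the digest.

Tonight, cut between the insert and the origin, since fresh ScaI won't fix a stop in the sequence. You don't need a single cutter, just an enzyme that leaves the promoter through to the end of your tagged insert in one piece. PvuII is the first I'd check: it's blunt and, in most pGEMs, cuts on either side of the promoter and polylinker region, leaving a couple of hundred bases of tail. Check your insert and tag for sites. Any other multicutter meeting that rule and cutting before the origin will do, preferably leaving blunt ends or 5' overhangs.

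Digest 2 to 3 µg for an hour, clean up and transcribe about 1 µg of the whole mixture at 37°C. There's no need to gel purify, since the other fragments lack the promoter. One band around 1.4 to 1.5 kb means you're sorted.

If nothing in the freezer fits, PCR from upstream of T7 to just past the insert (M13 forward and reverse work for most pGEMs) and transcribe 200 ng of cleaned product. I'd skip the ScaI RNA for binding anyway, as all that vector sequence could add nonspecific binding.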